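When you reconstitute the release of aPKC–Par6 from Lgl, you might expect the washed complex to stay stalled until Cdc42 and Crumbs arrive, and you might leave out ADP as a product inhibitor. In fact, ATP alone releases about 80% of aPKC–Par6 from bead-bound complex within a few minutes, even at 16 °C. That leaves little room to see regulators speed up release.

Preload the complex with Mg-ADP before adding regulators and ATP. After preloading, ATP alone releases only a small fraction, as do Cdc42 and the Crumbs peptide without ATP. Together, the regulators and ATP give full release in about 15 minutes.

ADP therefore suppresses ATP-driven release, and the regulators overcome that suppression. The likely reason is that most isolated complex has an empty nucleotide pocket, so ATP bypasses a slow ADP release step that limits the complex in cells and that the regulators accelerate. However, free ADP could instead compete with ATP while the regulators loosen the Par6–Lgl contact. Preloading helps either way, so report your readout as complex dissociation rather than nucleotide exchange.

Start at 16 °C with 10 µM ADP for preloading and 100 µM ATP for release, in buffer containing 10 mM MgCl2. For the regulators, use 1.4 µM Cdc42 Q61L, 100 µM GTPγS and 100 µM Crb3 C-terminal peptide. These conditions work, although it isn't established that they are better than others. They are working for you if preloaded complex mostly stays on the beads with ATP alone and comes off when the regulators are also present. Use ATP itself, because with AMP-PNP the aPKC and Par6 bands stay in the bead fraction.

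This behavior holds for human aPKCι–Par6α–GFP–Llgl2 overexpressed in 293-F cells and captured on GFP-Trap beads. Whether it carries over to other isoforms, other isolation methods, membranes, millimolar ATP or 37 °C isn't established.

Adding regulators directly is still right if you only need to see whether they destabilize the complex. At 30 °C, Cdc42 plus the peptide removes about half of the bound aPKC–Par6 in 20 minutes without ATP, and combining them with ATP releases more than ATP alone does.

Before measuring kinetics, split one batch of beads between mock and ADP preincubation. Give each ATP with and without regulators at 16 °C, and blot the bound protein at 2.5 and 15 minutes. If the mock-treated complex is already stable in ATP and comes off with the regulators, skip preloading. If release stays fast despite ADP, titrate the ADP concentration or loading time. If ADP suppresses the fast release and the regulators restore it, preload for all your kinetic measurements.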